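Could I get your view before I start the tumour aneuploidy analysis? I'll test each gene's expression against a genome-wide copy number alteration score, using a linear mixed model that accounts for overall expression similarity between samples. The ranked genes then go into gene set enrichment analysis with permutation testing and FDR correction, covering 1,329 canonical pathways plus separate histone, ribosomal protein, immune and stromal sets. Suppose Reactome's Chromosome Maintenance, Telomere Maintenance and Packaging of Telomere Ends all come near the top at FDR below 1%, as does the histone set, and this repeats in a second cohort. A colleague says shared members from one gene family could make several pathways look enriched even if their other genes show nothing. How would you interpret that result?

The histone set turning up beside Packaging of Telomere Ends is what catches my eye. That pathway is mostly histone genes, plus a handful of shelterin components. It also sits inside Telomere Maintenance, which sits inside Chromosome Maintenance, so the same histones are counted in all three. Are there enough to carry them? For the packaging set, easily, and they form a large enough block in the other two to drive enrichment while the remaining genes do nothing.

Would your safeguards catch that? The mixed model handles broad similarity between samples, but leaves set membership untouched. Permutation and FDR correction ask whether each set is enriched, which it would be, whichever members are responsible. A second cohort uses the same gene lists, so it would reproduce the overlap too.

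So I'd read this as a reproducible association between histone expression and copy number burden, quite possibly one signal under four names. I wouldn't yet claim anything about telomeres.

I'd compare the leading-edge genes, then remove the histones from the ranking and all sets and rerun. I'd also look directly at TERT, the shelterin genes and the replication factors, since the packaging set may become too small to test. If the enrichment disappears, report the histone finding. If it survives, see whether it holds after adjusting for proliferation, because replication genes and histones rise together in cycling cells. Only a remaining signal in telomere-specific genes would justify the telomere label.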